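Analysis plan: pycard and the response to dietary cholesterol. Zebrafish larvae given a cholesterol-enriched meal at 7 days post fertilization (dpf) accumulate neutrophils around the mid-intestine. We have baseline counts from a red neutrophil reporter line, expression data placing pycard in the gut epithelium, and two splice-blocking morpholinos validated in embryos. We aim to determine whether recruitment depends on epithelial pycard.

Larvae will be immersed in 20 µM unmodified morpholino in fish water at 6 dpf, for 24 hours before feeding and throughout the challenge. Siblings will receive a matched control oligo. Egg injection is unsuitable because its effect has largely faded by this age. Gavage and carriers are unnecessary because mid-intestinal enterocytes pinocytose the oligo, and enough reaches its target despite endosomal trapping.

The primary outcome will be neutrophil counts within that segment, to which uptake is confined. We will compare the fed-minus-unfed difference between target and control groups.

To quantify knockdown, parallel groups will receive fluorescein-tagged target or control oligo. We will pool 50–100 intestines per sample, sort fluorescein-positive cells, and measure correctly spliced transcript by quantitative RT-PCR. Whole-larva RNA would dilute the effect. This check is required because few targets have been tested by immersion.

A positive finding must hold with the second oligo, vary with dose, and occur with normal intake and transit of fluorescent microspheres in food. Since knockdown will be partial, unchanged recruitment will not exclude a role for pycard.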